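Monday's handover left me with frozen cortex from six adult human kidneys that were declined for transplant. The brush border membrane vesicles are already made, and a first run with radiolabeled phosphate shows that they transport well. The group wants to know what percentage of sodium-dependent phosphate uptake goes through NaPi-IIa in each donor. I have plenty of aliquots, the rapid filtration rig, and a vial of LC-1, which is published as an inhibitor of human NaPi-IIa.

The usual move would be to add LC-1 and call the lost uptake NaPi-IIa, but LC-1 also blocks the other two SLC34 transporters, NaPi-IIb and NaPi-IIc. In human vesicles that would put my answer roughly 20–40 percentage points too high, perhaps doubling it. A rehearsal in mice would not warn me, since they have almost no NaPi-IIb/c activity.

So I need to order the selective inhibitor BAY-767 and run LC-1 beside it.

1. I will titrate both in these vesicles from 1 nM to 100 µM. I expect the strongest block with 100 µM in the uptake solution, which is also their solubility limit.
2. I will divide each preparation among vehicle, BAY-767 and LC-1, each in triplicate in NaCl and in KCl, all at 1% DMSO.
3. I will stop uptake after ten seconds at 25°C and pH 7.4, within the linear phase.
4. I will subtract KCl from NaCl uptake for each treatment, giving V for vehicle, S for BAY-767 and P for LC-1.

For each donor, the NaPi-IIa percentage is 100 × (V − S)/V, NaPi-IIb/c is 100 × (S − P)/V, and non-SLC34 transport is 100 × P/V. I will keep sexes and age groups apart.

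Before trusting these, I need V ≥ S ≥ P within error, and no effect of either compound on sodium-independent phosphate uptake or sodium-dependent leucine uptake. I also need to look for titration plateaus. Partial block by BAY-767 would shift NaPi-IIa activity into my NaPi-IIb/c column, cross-inhibition would do the opposite, and partial block by LC-1 would swell the remainder.

My report must say that NaPi-IIb and NaPi-IIc stay unresolved, that the remainder is unidentified, and that vesicle uptake does not measure reabsorption in a living person.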